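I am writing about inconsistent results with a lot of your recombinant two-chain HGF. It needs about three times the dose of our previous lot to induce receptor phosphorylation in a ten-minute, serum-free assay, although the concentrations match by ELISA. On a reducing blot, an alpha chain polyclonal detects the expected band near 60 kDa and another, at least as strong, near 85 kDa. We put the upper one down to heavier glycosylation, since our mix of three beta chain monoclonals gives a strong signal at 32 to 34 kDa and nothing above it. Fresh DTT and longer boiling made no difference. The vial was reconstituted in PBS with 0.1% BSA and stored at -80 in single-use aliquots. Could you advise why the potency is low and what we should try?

The likeliest cause is uncleaved single-chain pro-HGF in this lot. It runs near 85 to 90 kDa despite reduction and registers in most ELISAs, but it binds MET without activating it, and a short serum-free assay allows little opportunity for cleavage.

Your beta chain blot would argue against this only if those monoclonals recognize the precursor on blots. Strong staining of the free chain doesn't establish that, even with three pooled, as their epitopes may all depend on cleavage. Glycosylation is less likely, since an extra 25 kDa would be unusually large.

Please run both lots reduced, with and without PNGase F, alongside a comparable amount of pro-HGF standard and a BSA-only lane, and probe with both reagents. Precursor will remain near 80 kDa, whereas alpha chain glycoforms will converge just above 50 kDa. If your mix misses the standard, use a beta chain antibody that detects it. Even faint specific staining of your upper band would support precursor. The BSA lane checks for carrier cross-reactivity.

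To confirm functionally, incubate an aliquot with HGF activator or matriptase, starting with one to two hours at 37°C, and repeat your assay with mock-treated and protease-only controls. The upper band should fade as potency recovers. If it doesn't recover, compare a fresh vial to check for handling losses, although your storage sounds appropriate.

Please also send us both lot numbers, the blots and the dose curves so we can look into a replacement. I wouldn't simply triple the dose, because precursor can compete with active HGF.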